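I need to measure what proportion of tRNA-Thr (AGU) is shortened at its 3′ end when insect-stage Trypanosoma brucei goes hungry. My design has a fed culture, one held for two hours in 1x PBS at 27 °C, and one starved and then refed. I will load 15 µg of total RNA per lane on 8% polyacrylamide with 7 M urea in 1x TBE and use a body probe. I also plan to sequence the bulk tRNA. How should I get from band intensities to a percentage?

Assign the bands by their 3′ ends before you calculate anything, and take the starvation-induced upper band as the tailless one by default. In your system, tRNA-Thr that has lost its three-nucleotide CCA tail runs above intact tRNA-Thr. The slowing probably results from tail loss itself. Calling the faster band trimmed would give you the intact percentage under the wrong name.

1. Deacylate RNA from each culture with mild alkali. Confirm that the extra band survives, which excludes charged tRNA.

2. Split each sample. Ligate one portion to an adapter with a splint that requires the entire CCA end, and keep the other as an unligated control.

3. Run the pairs in adjacent lanes at your planned 15 µg, blot, and hybridize the body probe. Find which of the two close bands is depleted as a slower ligation product appears. That band carries CCA. This comparison matters most, since it connects a particular band to a particular end.

4. If the answer is ambiguous, check how efficiently the ligation worked, using the fed RNA as a source of intact tRNA. Then cut out the two bands and sequence them separately.

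5. Hybridize leader and trailer probes to exclude a precursor at the upper position.

6. Measure both bands in the unligated lanes, subtract background, and calculate 100 × trimmed/(trimmed + intact). Leave out any tRNA halves, which run far below and can be recognized by position.

7. Compare the three cultures. The upper band is present after your two hours in PBS and disappears rapidly on refeeding. That timing, and your counts of reads with and without CCA, can support the assignment, but neither identifies a band.

When ligation shows the tail on the lower band, put the upper band in the numerator and report that percentage.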